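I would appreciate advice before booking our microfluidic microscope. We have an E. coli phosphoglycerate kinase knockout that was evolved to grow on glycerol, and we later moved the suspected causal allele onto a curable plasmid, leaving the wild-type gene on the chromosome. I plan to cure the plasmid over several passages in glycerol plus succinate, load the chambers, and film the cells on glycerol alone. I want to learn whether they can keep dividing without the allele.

Take glycerol out of the curing passages and the loading culture, because that will affect your answer more than any imaging setting. A cured cell retains its other adaptations and may need just one chromosomal mutation to regain glycerol growth. Succinate keeps the population going, while glycerol gives that mutant an advantage at every passage. You could fill the chip with its descendants and conclude that the allele was never needed.

1. Cure and grow the cells in M9 with xylose and 40 mM succinate. Xylose supplies the upper side of the block by another route, and 5 to 10 mM is a reasonable first guess.
2. Pilot that medium beside other glycerol-free candidates. Experience is limited to a single background, and a substitute may reward the bypass as well. Pick the one that supports both strains, preserves parental growth on glycerol and yields the least escape.
3. Use as few passages as possible, keep glycerol out of plates, and streak freezer stocks to single colonies.
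4. Confirm plasmid loss and the wild-type gene in about eight colonies, and grow each separately. Grow the plasmid-bearing parent on the same carbon sources.
5. Wash three times in carbon-free M9 at 6,000 × g for three minutes per spin. Load each culture into its own channel, since chambers filled from one culture are not independent.
6. Perfuse M9 with 20 mM glycerol, and run succinate-supplemented channels to show that loaded cells are viable.
7. Follow each culture separately for at least five days. Keep parallel glycerol tubes, inoculated at OD600 0.01, so that you can recover growers.
8. Sequence the whole chromosomal gene in anything that grows, because a suppressor need not match your original substitution. If it is unchanged, retest isolates and sequence their genomes.

Sustained parental division alongside viable but arrested cured cells supports a requirement for the allele. Dividing lineages scattered unevenly among cultures suggest suppressors. Division throughout all cultures, with no new mutations, suggests that the cells can do without it.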